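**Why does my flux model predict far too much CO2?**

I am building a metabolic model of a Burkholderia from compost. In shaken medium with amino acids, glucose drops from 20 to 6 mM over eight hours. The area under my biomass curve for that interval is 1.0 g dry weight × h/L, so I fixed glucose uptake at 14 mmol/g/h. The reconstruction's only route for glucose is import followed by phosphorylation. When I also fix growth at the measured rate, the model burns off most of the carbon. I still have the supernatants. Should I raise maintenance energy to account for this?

Check the uptake constraint first. You measured how quickly glucose disappeared, but Burkholderia can oxidize it to gluconate that stays in the medium. Your model may be disposing of carbon that the cells never consumed.

A reconstruction inherits the gaps in its annotation, and this conversion can occur with no glucose dehydrogenase assigned. Anywhere from about a third to nine tenths of the supplied glucose may accumulate as gluconate. The evidence for that range is limited to one species and medium, so measure your own value.

1. Thaw your cell-free supernatants and uninoculated medium. If coverage is sparse, repeat the culture through stationary phase, sampling closely as glucose runs low. Gluconate is consumed later, so its absence at the end proves little.

2. Measure glucose and gluconate in the same samples, using separate enzymatic assays or proton NMR with an internal standard. Check for 2-ketogluconate too.

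3. Add them to get S in mM. Net sugar carbon consumed is 6 × [S(0) − S(t)] mmol/L.

4. Plot each compound and S against growth. Use replicate variation to decide when S starts falling. Early growth may run on amino acids while S stays flat.

5. Divide the fall in S by your biomass integral. If, for illustration, you find 11 mM gluconate and no 2-ketogluconate at eight hours, S has fallen from 20 to 17 mM. Net uptake is then 3 mmol/g/h.

6. Represent the conversion in the model. In that example, pair glucose removal of 14 with gluconate release of 11 mmol/g/h, and mark the enzyme as unidentified. These are net rates, since concentrations cannot separate slower gluconate production from faster uptake.

7. Check that biomass is plausible given all the carbon removed, including amino acids and any organic acids. Only then revisit maintenance.

If the acids are negligible throughout, your original constraint is reasonable. If you cannot measure them, treat 14 as an upper bound and allow net uptake to range down to zero.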